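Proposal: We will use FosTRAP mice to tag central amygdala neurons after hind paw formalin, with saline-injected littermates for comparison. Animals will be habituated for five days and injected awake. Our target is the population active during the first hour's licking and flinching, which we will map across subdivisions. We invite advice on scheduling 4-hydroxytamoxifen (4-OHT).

Review: The comparator here is an active procedure, and such comparators can mask part of a treatment's effect. Handling and puncture recruit amygdala neurons, so studies of lasting sensitization wait about five hours before giving 4-OHT, by which time the injection response has faded. That choice pays only when the activity of interest outlasts the response to the procedure.

This proposal targets the acute episode, which is over within about an hour. Late dosing would favour neurons involved in emerging sensitization and could miss the very cells being sought. The conventional short delay is therefore appropriate. Give fresh 4-OHT at 50 mg/kg intraperitoneally about one hour after the paw injection, identically in both groups, and compare formalin with the planned saline controls, treating each mouse as a replicate.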